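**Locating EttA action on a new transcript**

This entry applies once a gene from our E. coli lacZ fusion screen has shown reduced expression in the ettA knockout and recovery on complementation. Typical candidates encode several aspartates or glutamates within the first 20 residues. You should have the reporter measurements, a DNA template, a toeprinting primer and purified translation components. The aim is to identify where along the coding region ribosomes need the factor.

1. **Obtain EttA-EQ2 as well as active EttA.** A simple plus-or-minus comparison can miss the site, probably because ribosomes detach there. This ATPase-deficient mutant can lock them in place.
2. **Build a control with asparagine or glutamine replacing the acidic residues.** EQ2 inhibits translation generally, so its bands need a specificity check.
3. **Toeprint both templates with buffer, EttA and EQ2.** Use 5 µM protein initially. EQ2 catches some initiating ribosomes, so titrate down if it catches nothing else.
4. **Include thiostrepton, ribosome-free and ladder lanes.** These identify initiation, background stops and position. P sites lie about 15–16 nucleotides upstream of bands.
5. **Score only internal bands lost from the identically treated control.** Appearance with EQ2 but not buffer suggests an unstable complex, and a weaker EttA band is compatible with rescue. A buffer band that EttA clears marks a stable stall, which needs no trap.
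6. **Confirm with reporter point mutants.** The procedure rests on sparse, qualitative evidence, and position alone establishes neither the causal residue nor drop-off.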